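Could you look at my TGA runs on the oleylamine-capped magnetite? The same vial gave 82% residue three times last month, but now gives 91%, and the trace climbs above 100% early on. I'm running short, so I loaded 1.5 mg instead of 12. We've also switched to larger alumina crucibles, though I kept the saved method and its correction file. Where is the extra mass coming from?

The extra mass is almost certainly a buoyancy error from the old correction file. Larger crucibles displace more gas, so they show a greater apparent gain as it heats and thins, which explains the climb above 100%. Your nine-point shift is only 0.135 mg, which would be about one point on a 12 mg sample.

1. Run an empty new crucible with the saved method and old correction. An apparent gain of roughly 0.1 to 0.15 mg by the end confirms the cause without using any sample.
2. Subtract that curve, in milligrams, from your existing run. This may rescue the result and should bring it near 82%.
3. Record a new correction with a prefired new crucible and identical gas, flow and ramp. Repeat the blank, since just 15 µg of variation costs you one point.
4. If you need to rerun, let the balance settle under purge for 20 to 30 minutes and use 3 to 5 mg if possible. The old crucibles with their matching correction are a good fallback.

Should the blank come out flat, check the tare and, if you run under nitrogen, look for an air leak. Magnetite oxidation adds at most about 3.5% of the oxide mass, though, so it cannot explain the whole shift.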